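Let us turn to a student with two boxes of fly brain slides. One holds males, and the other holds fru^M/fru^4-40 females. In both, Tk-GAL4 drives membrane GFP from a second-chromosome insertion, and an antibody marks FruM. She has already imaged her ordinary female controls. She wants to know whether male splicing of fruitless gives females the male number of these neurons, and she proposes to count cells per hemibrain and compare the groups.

When would such a comparison mislead us? It would if her females were fru^M/+, because one fru^M copy specifies these neurons only partly opposite a wild-type allele, although it does so fully opposite the deficiency. We would also hesitate if she labeled with fru^FLP, which is itself a hypomorphic allele. But look at her slides. The second allele is fru^4-40, and her labels leave the locus alone. So she should proceed as proposed: count the GFP-positive, FruM-positive cells, run an ANOVA with Tukey's test, and read male-like counts as evidence that FruM suffices.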